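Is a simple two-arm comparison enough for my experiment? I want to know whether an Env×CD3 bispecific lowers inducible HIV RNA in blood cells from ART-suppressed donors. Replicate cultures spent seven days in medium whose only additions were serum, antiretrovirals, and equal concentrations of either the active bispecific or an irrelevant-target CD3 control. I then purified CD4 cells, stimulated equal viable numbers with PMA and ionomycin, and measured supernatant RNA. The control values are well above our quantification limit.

Comparing active with control is the standard approach, and it can mislead when both arms have been pretreated with a stimulant such as a PKC agonist. That pretreatment can lower the later RNA response in some donors and hide a bispecific's effect. Such experiments need vehicle and agonist-only arms for each donor.

Your cultures had no agonist during the first week. PMA does activate PKC, but you added it only for the final readout, so there was no earlier agonist exposure to blunt that response. Your two arms are enough.

For each donor, take the median RNA of the active replicates, T, and of the control replicates, C. Report 100 × (1 − T/C) and compare the replicates with a rank test. Your control values leave room to see a drop. Show every donor alongside the overall summary.

If the arms match, report no detectable reduction under these conditions. If the active arm is lower, report reduced inducible HIV RNA. Showing that infected cells actually died would take separate evidence.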